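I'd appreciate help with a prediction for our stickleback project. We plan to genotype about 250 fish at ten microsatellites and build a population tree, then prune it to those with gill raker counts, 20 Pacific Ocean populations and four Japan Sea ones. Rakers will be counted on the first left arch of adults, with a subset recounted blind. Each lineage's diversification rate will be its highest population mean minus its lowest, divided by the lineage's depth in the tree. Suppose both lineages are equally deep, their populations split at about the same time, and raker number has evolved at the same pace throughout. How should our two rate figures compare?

The final figure begins as heritable differences among populations. With equal time and an equal pace of change, population means in both lineages should be drawn from distributions of about the same width. Catching roughly ten fish per population and counting their rakers adds some noise to each mean. Using the same arch in adults limits this, and the noise should be similar in both lineages, so it is unlikely to create much of a difference.

The microsatellites supply only the denominator. Pruning could shorten a lineage's depth if it removed the earliest branch, but the depths are equal by assumption, so they cancel.

The important loss comes when the means are reduced to the highest minus the lowest. Everything between the extremes is discarded, and the extremes depend on how many populations were drawn. Twenty populations offer many more chances of an unusually high or low value than four. For independent, roughly normal means, the expected range is about 3.7 standard deviations with 20 and about 2.1 with four. Shared ancestry could soften this if the Pacific populations formed a few clusters of near copies, but populations that split at about the same time are close to independent. Dividing by depth does nothing to remove the effect.

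The Pacific rate should therefore come out roughly 1.8 times the Japan Sea rate, despite identical rates of evolution. The exact ratio will vary widely, because a range of four values is noisy, but the Pacific figure will usually be the larger. A better measure is the variance among population means, corrected for sampling error and divided by depth, or a Brownian-motion rate fitted on the tree. If the range is retained, the Japan Sea value should be compared with the ranges from repeated random subsets of four Pacific populations.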